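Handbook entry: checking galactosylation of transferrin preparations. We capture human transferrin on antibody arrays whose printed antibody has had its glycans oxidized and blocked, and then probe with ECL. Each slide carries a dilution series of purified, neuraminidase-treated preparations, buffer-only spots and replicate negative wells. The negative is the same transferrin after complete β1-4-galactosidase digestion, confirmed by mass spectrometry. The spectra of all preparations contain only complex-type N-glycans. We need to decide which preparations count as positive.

Use the usual cutoff. Trouble can arise when a yeast-made, high-mannose protein is assumed to be negative. ECL, GSL-1 and EEL can bind such material, and ECL and GSL-1 signals can exceed those of a galactosylated form, so the cutoff hides real positives. Here the control is digested test protein, and no preparation carries high-mannose glycans.

1. Confirm equal capture with an antibody probe, because less captured protein also means less lectin signal.
2. Choose an input at which signal still rises with concentration, since saturation can distort comparisons.
3. Compare the negative wells with buffer-only spots. Reports of unexpected binding are mixed between labs, and this routine look checks your own reagents.
4. Calculate the cutoff as the mean of the digested wells plus three standard deviations. These wells represent the same protein without the ligand.
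5. Report preparations above the cutoff as ECL-positive. Their glycan profiles and the loss of signal in digested material support the ordinary reading of terminal galactose, so no replacement control is needed.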